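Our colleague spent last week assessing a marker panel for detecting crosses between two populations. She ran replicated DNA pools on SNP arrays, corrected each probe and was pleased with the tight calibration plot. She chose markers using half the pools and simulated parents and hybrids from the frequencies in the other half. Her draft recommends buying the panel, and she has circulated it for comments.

The recommendation is premature because both halves share the same measurement problem. Pool noise raises apparent divergence, and uncommon shared alleles may register as absent. A tight calibration plot can hide enough error to make classification look too easy.

She should first type some samples individually and as pools, ideally ones outside her calibration. Calculating Fst both ways against a common comparison population will show the excess, genome-wide and on the panel.

Next she should substitute 0.025 and 0.975 for pooled values of 0 and 1, revising these to suit the alleles actually missed. For each frequency f in both populations, she should retain the first draw from Beta(kf, k(1 − f)) that narrows the gap to the other population. Starting at 200, k should be lowered until simulated parental panel Fst loses at least that panel excess.

She can then redo the classification, also using populations unconnected with marker selection. Her draft should describe this as a cautious heuristic, untested on real hybrids, that does not yield unbiased frequencies.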